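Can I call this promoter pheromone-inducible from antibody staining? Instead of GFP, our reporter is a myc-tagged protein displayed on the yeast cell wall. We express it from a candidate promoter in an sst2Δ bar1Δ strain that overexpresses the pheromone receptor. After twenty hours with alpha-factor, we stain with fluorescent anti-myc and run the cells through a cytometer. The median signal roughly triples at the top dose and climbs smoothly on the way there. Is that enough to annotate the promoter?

Best answer: First display the same protein from a constitutive promoter, matching locus, strain and treatment. Pheromone can roughly triple displayed protein in sensitized cells whatever the promoter, and that effect also climbs with dose.

Subtract the signal of identically treated and stained reporter-free cells, divide by linear side scatter, and calculate treated over untreated. The control should land near one, or scatter hasn't corrected enough. If your candidate remains clearly higher, confirm induction by measuring mRNA. Keep the uncorrected number for describing display per cell, since the extra protein is real.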